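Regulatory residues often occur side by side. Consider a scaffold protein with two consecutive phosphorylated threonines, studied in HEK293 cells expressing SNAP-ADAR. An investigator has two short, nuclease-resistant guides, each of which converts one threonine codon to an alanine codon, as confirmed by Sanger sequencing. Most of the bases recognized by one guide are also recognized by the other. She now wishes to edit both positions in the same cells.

The first experiment should be a single transfection containing both guides, each at its established dose. Sequential delivery or a dual-site guide may seem necessary, but that reasoning confuses chemical lifetime with time spent on the target. Such guides are thought to dissociate soon after binding. Because the edit persists, one transcript can be visited by each in turn.

This picture rests on limited evidence and may fail for long encoded guides, much tighter-binding chemistries or recruitment of endogenous ADAR. It is tested by running each guide alone and with a non-overlapping partner that also recruits the enzyme, matching total dose across the pairs. Residual guides are sequestered with complementary DNA before reverse transcription, and yield is calculated from peak heights as G/(A+G).

Reduced yield with every partner suggests a shortage of enzyme or delivery capacity and calls for titration. Reduced yield confined to the overlapping pair indicates true interference, and only this outcome warrants a more elaborate schedule or design.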